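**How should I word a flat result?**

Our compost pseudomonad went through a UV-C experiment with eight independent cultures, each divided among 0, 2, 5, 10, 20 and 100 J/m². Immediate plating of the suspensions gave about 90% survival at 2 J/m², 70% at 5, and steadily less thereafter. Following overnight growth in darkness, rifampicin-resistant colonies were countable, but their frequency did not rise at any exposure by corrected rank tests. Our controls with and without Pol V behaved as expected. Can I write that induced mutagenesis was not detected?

**Best answer:** Yes, that wording fits your data.

A flat result is doubtful when it comes only from a large exposure, such as 100 J/m². A sensitive isolate can look unresponsive there and still mutate strongly under gentler treatment, probably because heavy killing removes the mutants before anyone counts them. In that situation, lower doses have to come before any conclusion.

Your experiment already includes 2 and 5 J/m², where most cells lived, and the frequency stayed flat there too. Excessive killing cannot explain that. The falling survival also shows that UV reached the cells, and your controls show that the assay could register induction.

Go ahead and write: "UV-induced mutagenesis to rifampicin resistance was not detected between 2 and 100 J/m² under these conditions." Add the usual table giving dose, survival and induction, calculated as the median frequency in exposed cultures over the median in unexposed ones, together with your adjusted test results. Keep the claim to the phenotype you measured, since which polymerases the isolate carries is a separate genetic question.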